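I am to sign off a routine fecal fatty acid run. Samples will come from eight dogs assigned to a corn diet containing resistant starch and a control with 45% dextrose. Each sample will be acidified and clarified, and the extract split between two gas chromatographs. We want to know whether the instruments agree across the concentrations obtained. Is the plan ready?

The control catches my eye because a bulk substitute can have effects of its own. That much dextrose can give dogs diarrhea, probably osmotic, with low fatty acids, high pH and altered microbiota. Resistant starch then looks beneficial, although tolerated diets may hardly differ. Laboratories disagree on this, so anyone claiming a diet effect should check stool quality first and compare only tolerated diets.

But that error requires a comparison between diets, and mine is between two readings of one extract. Whatever happens in the dog reaches both instruments equally. A low concentration just gives me another point at which to test agreement. The plan is ready, and I will run the splits as written and plot each pair's difference against its mean.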